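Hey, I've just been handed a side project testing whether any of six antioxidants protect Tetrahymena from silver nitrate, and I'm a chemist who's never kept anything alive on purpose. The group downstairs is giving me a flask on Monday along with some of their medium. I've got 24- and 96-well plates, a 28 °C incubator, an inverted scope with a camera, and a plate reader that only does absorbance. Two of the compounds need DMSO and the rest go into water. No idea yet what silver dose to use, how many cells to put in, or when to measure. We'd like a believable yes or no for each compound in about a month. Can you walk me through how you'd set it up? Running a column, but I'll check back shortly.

I'd find a silver dose that stops about 80% of cells swimming, then test for rescue by counting swimmers. Absorbance misleads here because antioxidants can reduce silver to coloured particles.

In week one, keep two shallow, loosely capped cultures at 28 °C, diluting about 1:50 every two to three days. Ask downstairs for a sterile technique lesson and a counting chamber. For assays, spin day-old cultures at 600 g for three minutes and wash into 10 mM HEPES, pH 7, since chloride and broth bind silver. Remove supernatant promptly, before they swim up.

Use 96-well plates with 100 µL at 50,000 cells/mL. Try twofold silver dilutions from 0.1 to 100 µM in darkness, recording short videos at 2 and 24 hours, then narrow the range and choose one time.

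In week two, test each antioxidant alone at 1 to 300 µM. Then run three tolerated doses against silver in triplicate, on three separate days. Include untreated, silver-only and compound-only wells, with 0.5% DMSO throughout and N-acetylcysteine as a positive control. Define yes beforehand, say recovering half the lost swimmers in every run.

Motionless cells may still be alive, so check regrowth before calling a no. After filming, mix each well, dilute a sample 1:20 into plain medium, and count daily for two days. Consistently better regrowth than identically handled silver-only wells suggests protection that the first count missed.

Finally, retest hits by pretreating for two hours and washing before adding silver. Protection that persists suggests an effect in the cells, while protection that disappears may just be binding or reduction of silver in solution.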